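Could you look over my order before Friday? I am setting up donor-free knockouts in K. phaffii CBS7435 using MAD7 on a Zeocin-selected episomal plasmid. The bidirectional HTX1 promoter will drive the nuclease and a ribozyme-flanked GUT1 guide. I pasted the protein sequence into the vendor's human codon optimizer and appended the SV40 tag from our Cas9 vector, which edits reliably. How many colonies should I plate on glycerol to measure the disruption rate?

Score 40–70 random colonies, but change the order first. In K. phaffii, MAD7 with the SV40 nuclear localization signal (NLS) usually produces hardly any mutants, however well that signal works on Cas9.

Order full-length MAD7 without its stop codon, followed in frame by the NLS of K. phaffii Set7 and then a stop. Leave SV40 out, as the effect of combining signals is unknown.

Your freshly optimized gene is the other risk. With Set7, one human-codon version may disrupt the target in about a fifth of colonies and another in the large majority. Obtain the exact DNA sequence of a version validated with Set7, and tell the vendor not to alter it. Failing that, order several versions or the developer's E. coli-optimized gene. Switching to yeast codons is no shortcut, since that pairing with Set7 can fail entirely.

This advice rests on one locus and vector system, so your pilot matters. Count transformants against empty vector, score poor growth on glycerol, and sequence several candidates. If editing is weak, revisit the signal and coding sequence alongside the guide.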